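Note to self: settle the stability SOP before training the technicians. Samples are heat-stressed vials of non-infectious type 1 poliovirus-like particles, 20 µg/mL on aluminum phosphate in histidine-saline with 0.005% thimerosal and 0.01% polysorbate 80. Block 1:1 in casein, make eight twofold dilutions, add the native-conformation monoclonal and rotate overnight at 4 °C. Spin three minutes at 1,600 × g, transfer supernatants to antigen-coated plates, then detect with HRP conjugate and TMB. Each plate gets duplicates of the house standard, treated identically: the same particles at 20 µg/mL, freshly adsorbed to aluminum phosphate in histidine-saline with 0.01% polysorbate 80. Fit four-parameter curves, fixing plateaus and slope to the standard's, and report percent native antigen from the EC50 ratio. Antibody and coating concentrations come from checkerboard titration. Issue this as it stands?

Let's follow what produces the signal. Native particles remove antibody, and we measure what remains, so anything that lowers the plate signal looks like more native antigen. Could casein release particles from the adjuvant? It could, but released native particles should still compete for antibody. Could the short spin leave adjuvant behind? Aluminum phosphate aggregates settle readily, and the standard gets the same spin. Polysorbate is matched, and the checkerboard gives us sensible reagent concentrations.

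Thimerosal, however, is only in the samples, and it can destroy native poliovirus antigenicity. Damage inside the vial is a real loss that we want to measure. But soluble thimerosal also survives the spin and travels onto the coated plate. Washing should remove it before the HRP arrives, so enzyme inhibition is unlikely, but by then it has had contact with the coating antigen. If it damages that antigen, less antibody binds and we overestimate what survived in the vial.

Would we notice? Thimerosal is diluted in step with the particles, so its effect could resemble an ordinary competition curve. Duplicates would agree, and fixing the plateaus and slope to the standard's could conceal a distorted shape. We don't know that 0.0025% or less does this during one plate incubation, but nothing in the SOP tests it, and the error would make a failing formulation look stable. Simply adding thimerosal to the standard could damage our reference too.

We can separate these effects on one plate. We make particle-free formulation with and without thimerosal, then take both through the whole dilution series, antibody incubation, spin and detection. Both should stay flat at the antibody-only signal.

I'm confident this check is warranted, though the interference itself is only a risk. We hold the SOP for that plate and issue it unchanged if both series are flat. If thimerosal lowers the signal, we validate a step to remove it before training anyone.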